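Placental alkaline phosphatase is used to report where a promoter works in mice, with native phosphatases suppressed by heat and an inhibitor. In kidney, an unidentified enzyme withstands both, suggesting reporter expression where there may be none.

Voice-altering software can be told to erase a speaker's vowel fluctuations from their headphones. Much still gets through, probably from imperfect tracking and filtering, so speech corrections can falsely appear not to need hearing. In each case, something nominally eliminated still contributes.

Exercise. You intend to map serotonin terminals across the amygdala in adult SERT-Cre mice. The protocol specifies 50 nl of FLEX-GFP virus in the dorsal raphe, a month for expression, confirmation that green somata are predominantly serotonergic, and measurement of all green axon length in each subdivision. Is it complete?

Solution. The protocol takes an off state on trust, although any surviving activity will be counted as signal. The inverted GFP gene matches the heat treatment or software setting, and expression in Cre-negative neurons is what gets through. Innervation will be overstated, with sparse subdivisions probably most vulnerable. Kidney background can be estimated from control animals, but no control animal identifies an individual axon.

FLEX does leak, and related lox-stop-lox vectors can give 1–10% non-serotonergic ascending axons from a largely specific injection. Add serotonin and serotonin transporter co-staining in every subdivision. Map only fields where a marker follows the GFP fibers through consecutive optical sections, and report colabeled length divided by total GFP length for each region and mouse.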